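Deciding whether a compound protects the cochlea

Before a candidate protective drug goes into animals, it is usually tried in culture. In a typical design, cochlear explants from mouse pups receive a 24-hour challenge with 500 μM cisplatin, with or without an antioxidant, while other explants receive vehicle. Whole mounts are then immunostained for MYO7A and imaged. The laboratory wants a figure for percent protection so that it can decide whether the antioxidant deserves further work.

The customary calculation uses MYO7A-positive cells as survivors, but this challenge can make the marker nearly undetectable while leaving almost every hair cell in place. Cisplatin probably suppresses protein synthesis, and staining largely returns a day after its removal. A compound that only maintained MYO7A would thus appear to rescue cells that were never lost. Proceed as follows.

1. Add a challenge near 100 μM, with and without the compound. Real loss increases up to roughly 250 μM and almost vanishes at 500 μM, leaving little to prevent.
2. For every condition, fix one set at 24 hours and another after 24 more hours without drug.
3. Stain with phalloidin, a nuclear dye, and antibodies to MYO7A and cleaved caspase-3.
4. Acquire stacks from the bundles through the supporting cell nuclei at constant settings, plus a high-gain MYO7A scan.
5. Count a cell as present if a bundle or cuticular plate overlies an intact nucleus, regardless of MYO7A. This step matters most. Classify vacant positions as missing, and cells with fragmented nuclei or caspase signal as dying. Use side views to exclude apoptotic supporting cells.
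6. Express counts per 100 μm in matched regions, and report MYO7A intensity separately. Marker and structural counts should agree in controls. A marker deficit after treatment indicates fading.
7. Calculate percent protection as 100 × (T − C) / (V − C), where T, C and V are the mean structural counts for combined treatment, cisplatin alone and vehicle. If C is close to V, the ratio is meaningless and should not be reported.
8. Repeat the calculation for the washout set, since an early benefit can disappear.

Advance the compound only if structural protection persists. The evidence for this approach is limited to small numbers of neonatal basal turns followed briefly, and says nothing about adult hearing. Nor is high-dose sparing clinically useful, since supporting cells die and patient plasma levels are only about 0.6–20 μM.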